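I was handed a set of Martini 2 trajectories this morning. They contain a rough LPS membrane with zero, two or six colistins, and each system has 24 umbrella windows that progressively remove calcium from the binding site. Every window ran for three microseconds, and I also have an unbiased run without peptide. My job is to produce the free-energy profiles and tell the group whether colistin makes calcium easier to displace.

What catches my eye is that calcium is being pulled out of Martini 2 LPS at several peptide loadings. Depletion alone can freeze the sugars, ions and water in this model, and more colistin makes that happen at milder depletion. I could be comparing a fluid patch with a glassy one and get the peptide's effect backwards. Overlap and convergence won't warn me, since a frozen window looks steady and replicas might all freeze.

I'll first put everything on one axis, ξ = N/(πr²), with N a smoothly switched calcium count in a cylinder spanning the membrane. A radius near 1.2 nm should cover a small aggregate. I'll count phosphates too, because they tend to leave with the calcium.

Then comes the part that matters most. For every window, I'll average lateral densities over the last microsecond, mapping calcium, LPS core and headgroup water separately. Moving beads smear out and stuck ones leave sharp spots. I trust water most, as LPS is sluggish anyway. Over that same microsecond, I'll calculate each lipid A phosphate's fluctuation, RMSF = √⟨|x − ⟨x⟩|²⟩, and plot the mean against ξ for each loading. My unbiased run sets the baseline. Freezing starts where RMSF falls and the maps sharpen, and early versus late blocks will show when it develops.

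Only afterwards will I build profiles, shade the frozen ranges and fit F = k(ξ − ξ₀)² + c near each minimum. Here ξ₀ is the preferred density, and lower k means easier displacement. I'll compare only where all three systems move, though that is a precaution and not a validated correction. If there is no such range, or stiffening follows freezing, I'll say I cannot separate the effects.

Finally, I want atomistic runs with and without colistin, analysed identically, to check the direction. The evidence for an artifact is narrow, and real polymyxins order LPS too.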